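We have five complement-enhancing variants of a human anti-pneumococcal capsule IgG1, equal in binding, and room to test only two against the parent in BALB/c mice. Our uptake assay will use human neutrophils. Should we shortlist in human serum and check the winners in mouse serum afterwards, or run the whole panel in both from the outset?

Best answer: Look at which host makes the cut. When candidates need a host's machinery, a filter built from another species may exaggerate their differences, and checking afterwards tells you nothing about those discarded.

Your first option lets human complement choose for a mouse. Wild-type IgG1 can appear almost inactive in human serum while supporting uptake in mouse serum and protecting mice, probably because it engages mouse complement better. You could thus pick winners on inflated margins. The evidence, from one antibody family, points to a narrower gap rather than a reversed order.

Run both from the outset. Human neutrophils need only 2.5% BALB/c serum, so it is affordable. Set it beside 2.5% IgG/IgM-depleted human serum, and titrate all six antibodies twofold from 8 µg/mL. Give each serum its own heat-inactivated controls (56°C, 30 minutes). Choose your two from the mouse curves, favoring variants active in both.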